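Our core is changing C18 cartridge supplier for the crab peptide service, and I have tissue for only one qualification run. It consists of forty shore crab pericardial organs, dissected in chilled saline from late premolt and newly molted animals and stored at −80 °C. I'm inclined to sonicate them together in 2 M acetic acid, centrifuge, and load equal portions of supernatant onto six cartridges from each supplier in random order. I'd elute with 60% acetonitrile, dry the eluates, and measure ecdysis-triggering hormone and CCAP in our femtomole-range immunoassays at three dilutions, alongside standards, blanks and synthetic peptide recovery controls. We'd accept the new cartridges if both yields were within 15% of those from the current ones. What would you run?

Forty organs across twelve cartridges gives you a little over three organs per cartridge, which looks comfortable. Pericardial organs are rich in CCAP, plausibly holding picomoles each, against assays that read femtomoles. I am less sure of the ecdysis-triggering hormone content, and newly molted animals may have released much of their store. Still, even 100 fmol per organ would put over 300 fmol on each cartridge, enough for a dilution series, and your late premolt tissue should help maintain the pool.

Mixing molt stages does not bias the comparison, because every cartridge receives the same extract. The same goes for any degradation during dissection or storage, and 2 M acetic acid should suppress further proteolysis. Overloading is also unlikely, since three such small organs should contribute well under a milligram of soluble material, while typical cartridges retain milligrams. Both peptides should elute in 60% acetonitrile, and if the new sorbent holds them more stubbornly, that is a difference you want to detect.

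The cartridges could pass different amounts of material that interferes with antibody binding, making an assay effect look like a change in yield. Your three dilutions and blanks should reveal that, while the synthetic controls would expose equally poor recovery from both suppliers.

Precision is the closest margin. If variation between cartridges, including assay error, is around 10%, six per supplier gives a standard error of about 6% on the difference. Truly equivalent products would then usually pass your 15% limit, and a 30% loss would very rarely do so. A result near the boundary would be less certain, but dividing the tissue further would trade away signal for a small gain.

I would run it as you have described, and accept the new cartridges if both mean yields fall within 15% and the controls behave normally.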